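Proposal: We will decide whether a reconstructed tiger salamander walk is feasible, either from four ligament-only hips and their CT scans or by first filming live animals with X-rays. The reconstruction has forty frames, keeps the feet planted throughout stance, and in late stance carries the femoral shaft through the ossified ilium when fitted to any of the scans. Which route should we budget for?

Review: A few dead specimens are being asked to say what no living animal can do. That is usually risky, because a limit found by gently pushing some individuals may be passed by another. Ordinary salamander walking can exceed cadaver hip extension by about 20°, so a real gait could be thrown out.

Your animals may well move further than your preparations, too. But that could rescue the reconstruction only if its fault lay in an underestimated soft-tissue limit, and this one puts two bones in the same place. No extra ligament slack would permit that, so filming couldn't change your answer.

Budget for the cadavers and scans alone. Show the late-stance frames, and reject the gait as reconstructed on the ground of bone interpenetration.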